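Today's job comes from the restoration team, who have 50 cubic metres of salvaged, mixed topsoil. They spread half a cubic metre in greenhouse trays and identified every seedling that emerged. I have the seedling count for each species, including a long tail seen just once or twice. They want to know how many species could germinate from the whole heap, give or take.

Ordinarily I would fit a logseries, scale up and attach Fisher's species-count variance. But that settles near α ln 2 whether we germinated the whole heap or a bucketful. With 1% tested, I should expect a standard error some three to five times larger.

Volume can stand in for area, so a = 0.5 and A = 50. After testing the fit, I'll solve s = α ln(1 + n/α) using the observed s species and n seedlings. Setting ω = aα/n gives the total S = α ln(1 + A/ω).

What matters most is carrying both the unseen species and the uncertain fit into the error. With U = S − s, x = a/(a + ω) and X = A/(A + ω), I'll use:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

My interval will be S ± 1.96√Var(S). I must label it conditional on the logseries, since the trays cannot confirm that shape for the heap, and a different shape could inflate the estimate badly. Pockets of poorly mixed seed are not covered either.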